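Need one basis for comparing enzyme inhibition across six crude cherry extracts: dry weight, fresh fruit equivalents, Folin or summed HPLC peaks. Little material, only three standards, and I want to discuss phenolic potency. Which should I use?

Use Folin, expressing each IC50 as µg gallic acid equivalents per mL of assay. It takes little material and one standard, whereas summing HPLC peaks with only three standards misweights compounds and largely misses polymeric procyanidins.

1. Run all six extracts in triplicate on one plate, using about 20 µL of diluted extract per well.
2. Correct for ascorbate and sugars, which inflate Folin values, by subtracting the reading of a PVPP-treated aliquot.
3. Use HPLC to suggest which compounds explain differences, treating correlations across six extracts as exploratory.

Report dry weight IC50 values alongside if you have the masses, and keep fresh fruit equivalents for dietary comparisons. Check that fruit acids don't shift the assay pH, and call the result apparent phenolic potency, since other constituents may also inhibit. In apple, these include thaumatin-like protein, which survives acidified methanol extraction. Cherry may differ, so check a pooled aliquot by SDS-PAGE and, if a band appears, separate it by gel filtration and reassay before crediting phenolics.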